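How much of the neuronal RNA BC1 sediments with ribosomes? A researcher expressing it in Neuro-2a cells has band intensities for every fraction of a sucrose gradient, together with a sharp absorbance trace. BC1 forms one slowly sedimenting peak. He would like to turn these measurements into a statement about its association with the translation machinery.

Standard gradients use little or no fixative, letting labile complexes dissociate. Light signal therefore equals free RNA plus RNA released during handling. Cross-linking shrinks the second term, so the share at 40S and heavier should rise with dose until release becomes minor.

It follows that you should titrate formaldehyde upward to that plateau, or the limit of efficient lysis, accepting broadened peaks. Center the series on 2% for 10 minutes at room temperature, a guide drawn from just one RNA. Such cells resist detergent, so sonicate them. Their fixed polysomes persist.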